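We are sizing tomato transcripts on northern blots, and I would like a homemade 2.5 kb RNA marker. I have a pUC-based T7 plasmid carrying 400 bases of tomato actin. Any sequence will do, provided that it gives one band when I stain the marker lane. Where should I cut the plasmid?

The usual choice would be a site 2.5 kb downstream, but that probably takes transcription through the pUC origin. This unannotated stop can end about half of T7 transcripts, giving your marker a second band even after complete digestion. Measure downstream from the transcription start to where the origin begins. If that is under 2.5 kb, enlarge the insert and cut before the origin, or amplify 2.5 kb of tomato cDNA with a T7-tailed forward primer. Stopping varies with the template, so check a DNase-treated trial on a denaturing gel.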